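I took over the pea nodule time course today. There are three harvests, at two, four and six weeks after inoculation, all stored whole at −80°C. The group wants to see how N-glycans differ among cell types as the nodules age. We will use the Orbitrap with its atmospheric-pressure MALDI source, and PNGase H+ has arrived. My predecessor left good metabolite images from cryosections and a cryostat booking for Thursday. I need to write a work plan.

It is tempting to reuse the cryosection routine, but metabolites need no enzymatic release. For N-glycans, frozen nodule sections can be completely blank, probably because uncrosslinked proteins are lost in washes or the glycans are inaccessible after dehydration. A different ion source cannot detect what was never released. I will cancel Thursday and make formalin-fixed paraffin blocks from the frozen stock.

The nodules get 24 hours in 10% formalin, 30 minutes under cold running water, and an hour each in 70% and 80% ethanol. Next come 95% ethanol, absolute ethanol, xylene and 60°C paraffin, each for 60 minutes and again for 90. After embedding, I will put 7 µm sections of all three ages on one indium tin oxide slide.

That slide needs an hour at 60°C, two three-minute xylene washes and graded ethanol down to water, followed by 30 minutes of steaming in citraconic buffer near pH 3. Then it goes straight into the desiccator. I must leave out the water exchange used for PNGase F, since my enzyme wants about pH 2.6.

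I will spray PNGase H+ at roughly 100 U/mL, in 15 passes at 25 µL/min, and keep the slide humid at 37°C for two hours. The matrix is CHCA, sprayed at 7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid. I will image in positive mode, with 15 µm pixels for cell types.

Support for this is limited and reports from other labs are mixed, so a spare nodule goes first. I will accept sodium adducts within 3 ppm and reject sialylated matches, plain hexose oligomers and off-tissue peaks. Xylosylated and core-fucosylated glycans should appear, and cracks should stay dark. A count near zero sends me back to fixation, retrieval and acidity.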